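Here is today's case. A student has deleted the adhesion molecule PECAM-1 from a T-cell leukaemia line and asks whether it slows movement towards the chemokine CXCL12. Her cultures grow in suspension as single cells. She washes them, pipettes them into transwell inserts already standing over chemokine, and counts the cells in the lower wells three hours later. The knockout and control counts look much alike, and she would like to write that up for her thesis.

A hasty verdict of "no effect" can miss a real brake on migration when that brake depends on junctions. If you trypsinise an adherent layer and put it straight over attractant, the controls may cross before they have rebuilt their contacts, and so behave like knockouts. With such cells, you would seed densely and starve them on the insert for about 12 hours before offering the gradient.

But look at how her cells live. They float singly. There was no joined layer for her handling to destroy, and she is measuring the chemotaxis of individual cells. Immediate seeding is right, and she should carry on with the ordinary assay.

Let us go through it. First, she confirms that the protein is gone and that both lines are similarly viable. Second, she washes them into the same assay medium and adjusts them to the same concentration. Third, she puts 600 µL of medium containing CXCL12 into each lower well, alongside wells without chemokine to measure background movement. Fourth, she adds equal numbers to the inserts, say 100,000 cells in 100 µL above 5 µm pores, and keeps an identical aliquot as her input sample. Fifth, after three hours at 37 °C, she collects the lower medium and counts the cells, for instance by flow cytometry with counting beads.

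Now for the arithmetic. She divides each count by its input to get the fraction that migrated, and checks that chemokine raises this well above background. She then divides the knockout fraction by the control fraction within each experiment, and reports that ratio with a confidence interval across independent repeats.

If the interval sits tightly around one, she can write that losing PECAM-1 made little or no difference to this line's chemotaxis under these conditions.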